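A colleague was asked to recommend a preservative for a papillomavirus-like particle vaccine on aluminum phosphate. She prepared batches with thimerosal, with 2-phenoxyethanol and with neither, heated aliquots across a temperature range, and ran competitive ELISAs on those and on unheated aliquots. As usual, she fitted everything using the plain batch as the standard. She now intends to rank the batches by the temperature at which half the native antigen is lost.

The ranking should wait until each batch has been reanalyzed against its own unheated aliquot. Dissolved thimerosal reaches the coated wells and can reduce the upper plateau and change the slope, probably through effects on the coating or antibody. Since less color implies more antigen, her fits could flatter the thimerosal batch. The size of that error is unknown, and dividing by starting values need not remove it. Similar distortion is not expected from up to 1% 2-phenoxyethanol, but evidence across antigens is thin, so she should overlay all three unheated curves.

For each, she should fit optical density = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal concentration. She should then lock those plateaus and that slope for the same batch's heated aliquots, check the fits, and calculate 100 × unheated EC50/heated EC50. Interpolating to 50% gives the temperature to rank.

That temperature can move a few degrees between days, so all batches belong in one run. Thimerosal may truly lower it by several degrees, and matched controls will still reveal this.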